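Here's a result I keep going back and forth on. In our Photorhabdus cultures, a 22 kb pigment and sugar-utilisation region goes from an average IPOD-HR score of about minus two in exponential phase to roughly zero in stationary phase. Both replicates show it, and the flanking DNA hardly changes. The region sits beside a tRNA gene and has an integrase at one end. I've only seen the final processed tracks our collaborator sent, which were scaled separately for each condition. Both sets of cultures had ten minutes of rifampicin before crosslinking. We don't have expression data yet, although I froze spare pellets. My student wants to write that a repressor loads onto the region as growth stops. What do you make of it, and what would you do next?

Your student may have it backwards. Some silencer-DNA complexes are depleted from the interphase, so this probable genomic island could be bound during growth and released in stationary phase. That's unconfirmed for Photorhabdus, and zero is roughly background. Polymerase subtraction also creates troughs, but after rifampicin is unlikely to across 22 kb unless clearance was incomplete.

1. Request the unscaled IPOD, polymerase ChIP and input tracks. Exponential-phase depletion before subtraction, with low ChIP, supports a silencer, especially if known silenced islands also score negative. Falling ChIP with steady IPOD supports a subtraction effect. If neither changes, suspect the processing or separate scaling.
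2. Compare uniquely mapped input depth with the flanks, since the island could excise or amplify. Follow up any step with junction PCR.
3. Run RT-qPCR on three or four genes, provided your pellets predate rifampicin. Otherwise, grow fresh cultures. Higher stationary-phase expression would fit release.

For now, your student can write that the score "rises from negative to near background in stationary phase."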